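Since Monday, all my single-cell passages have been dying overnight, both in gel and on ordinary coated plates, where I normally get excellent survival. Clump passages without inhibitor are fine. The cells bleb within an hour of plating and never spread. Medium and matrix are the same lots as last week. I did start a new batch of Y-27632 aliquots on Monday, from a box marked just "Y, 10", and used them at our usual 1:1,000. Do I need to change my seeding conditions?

No, keep your seeding conditions and replace the Y-27632. Rapid blebbing of single cells, with healthy clumps, is typical of missing ROCK inhibition, and it began with the new aliquots.

They are probably too dilute. Your 1:1,000 dilution needs a 10 mM stock, but "10" could mean 10 µM, giving only 10 nM in the well, or simply 10 µL of an unknown concentration. They could also be degraded or a different compound altogether. Ask whoever made them, and set the box aside rather than guessing at a higher dose.

Borrow a proven aliquot or make fresh 10 mM stock. For the dihydrochloride, that is about 3.2 mg per mL of sterile water, but check the molecular weight on your vial. Store small aliquots at −20°C, labelled with name, concentration and date.

To confirm, split one suspension across coated wells with trusted inhibitor at 10 µM, the suspect batch and no inhibitor. You should see a difference in blebbing and spreading within a few hours, and a clear answer by morning. If the trusted stock also fails, try fresh dissociation reagent and check the exposure time.

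Meanwhile, maintain your lines by clump passaging, and warn anyone else using that box.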